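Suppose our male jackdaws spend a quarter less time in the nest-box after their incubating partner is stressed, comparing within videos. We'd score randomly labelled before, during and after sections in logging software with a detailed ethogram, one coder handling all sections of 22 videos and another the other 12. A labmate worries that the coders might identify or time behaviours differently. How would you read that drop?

Let's put one video on the board, with its before, during and after sections all scored by the same person. If that coder records every stay as 10% too long, both sides of our comparison grow equally and the ratio is unchanged. If they add a fixed amount to each section, it cancels from the difference. Splitting the videos 22 to 12 doesn't alter this, since we never compare one coder's before with the other's after.

To manufacture the drop, a coder would have to score the later sections differently, losing about 15 seconds of every minute the male is inside. Random labels work against such a bias, and being in the box is among the least ambiguous things in an ethogram. Disagreement over entries and exits should be roughly a second or two, with no reason to favour one section. Double-scoring a few videos would give us an agreement figure to report, but the comparison doesn't depend on it.

We should read the drop as a real change in behaviour: males spend about a quarter less time in the box after their partner's stressor than before it. Differences between the two coders are not a credible explanation.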